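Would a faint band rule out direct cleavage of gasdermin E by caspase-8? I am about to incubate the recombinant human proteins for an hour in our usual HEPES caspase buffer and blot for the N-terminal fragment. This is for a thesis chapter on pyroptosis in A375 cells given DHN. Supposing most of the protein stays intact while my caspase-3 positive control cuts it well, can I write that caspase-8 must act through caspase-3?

No. A faint band is what you should expect from this pair in standard buffer. Caspase-8 cuts gasdermin E markedly better at pH 6.5, and your positive control cannot reveal that.

Make a buffer of 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, and bring portions to pH 6.5, 7.0 and 7.4 at 37 °C. Use 2 µM substrate with and without 100 nM enzyme, and compare the fraction cleaved at 0, 30 and 120 minutes on the same blot. At pH 6.5, confirm that a caspase inhibitor and the D270A substitution each eliminate the band.

DHN acidifies A375 cells, and the resulting pyroptosis depends on caspase-8 rather than caspase-3. Better cutting in acid probably contributes, though acid also promotes caspase-8 activation upstream, which could matter more. Both enzymes give the same fragment, so show the dependence with separate knockdowns.

Build the chapter's figure around pH 6.5, with pH 7.4 beside it as the reference.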